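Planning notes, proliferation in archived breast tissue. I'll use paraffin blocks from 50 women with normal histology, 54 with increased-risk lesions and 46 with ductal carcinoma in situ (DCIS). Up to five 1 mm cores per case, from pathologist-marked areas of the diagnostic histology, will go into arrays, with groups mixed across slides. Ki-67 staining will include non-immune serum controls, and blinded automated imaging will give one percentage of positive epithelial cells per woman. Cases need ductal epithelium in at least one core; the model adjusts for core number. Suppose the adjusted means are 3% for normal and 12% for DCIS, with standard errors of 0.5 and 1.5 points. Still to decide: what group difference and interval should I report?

My first question is whether the cores represent the diagnosis attached to them. The inclusion rule only requires ductal epithelium, so a DCIS case could contribute normal ducts if a punch missed the lesion or it ran out at depth. That would pull the DCIS mean down. But the cores come from pathologist-marked lesions, with up to five per woman, so complete misses should be uncommon. Even if a tenth of the scored cells were normal, the pure DCIS value would be about 13% instead of 12%, a shift smaller than its standard error. I would describe the result as epithelial Ki-67 in the targeted areas.

I also wonder about antigen loss in archived tissue, which non-immune serum cannot reveal. To create a fourfold contrast, though, fixation or storage would have to differ severely and systematically between groups, and nothing here suggests that. Ki-67 generally keeps well in intact blocks, and mixing groups across slides takes care of staining-run differences.

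That leaves the uncertainty. Each woman contributes one value, so I am not counting cores as independent observations. Adjusted means from one model can be correlated, but with separate groups of women and just core number as a covariate, that covariance should be small. I can combine the standard errors as the square root of 0.5² plus 1.5², giving 1.58 points. The larger spread in DCIS means I should keep the variances separate, and the resulting degrees of freedom, roughly 55, give a multiplier of about 2.0.

I would report that Ki-67 positivity was 9 percentage points higher in DCIS than in normal tissue (12% versus 3%), with a 95% confidence interval of about 5.8 to 12.2 points, adjusted for core number. For the final table I would take that contrast directly from the model, allowing unequal variances, and give the number of evaluable women in each group.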